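I would have assumed, as a virologist might, that integrated viral reporters can be counted whenever convenient. But in dividing T cells their numbers fall, probably because cells expressing them are outgrown by those with silent copies. What generalises is that a late sample describes whichever cells multiplied best.

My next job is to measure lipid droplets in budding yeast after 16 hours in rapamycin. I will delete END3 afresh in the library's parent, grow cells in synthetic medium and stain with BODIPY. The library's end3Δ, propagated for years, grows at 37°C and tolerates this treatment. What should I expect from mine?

That library strain is also a late sample of a burdened population. Losing End3 normally makes yeast heat sensitive, so suppressed cells have probably taken over, as the silent T cells seem to. Trusting it would make me overestimate survival and attribute changes in dying cells to lipid metabolism.

I expect my fresh end3Δ cells to die extensively by 16 hours. I will compare both strains at 37°C, where only the new one should fail. For the experiment, I will deplete degron-tagged End3 and its partner Pan1 with 250 µM auxin for 90 minutes, confirm their loss, and add rapamycin. I will try imaging at three hours with a viability stain, though whether droplets respond so soon needs testing.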